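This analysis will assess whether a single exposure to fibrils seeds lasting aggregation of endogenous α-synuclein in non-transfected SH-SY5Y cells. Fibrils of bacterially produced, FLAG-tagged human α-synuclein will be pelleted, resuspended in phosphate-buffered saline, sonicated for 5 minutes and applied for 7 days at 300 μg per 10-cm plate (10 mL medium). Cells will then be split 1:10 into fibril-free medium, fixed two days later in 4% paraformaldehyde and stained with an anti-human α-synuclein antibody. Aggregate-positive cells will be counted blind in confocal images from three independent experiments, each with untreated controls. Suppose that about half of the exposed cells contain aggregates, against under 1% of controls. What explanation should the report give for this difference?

The antibody recognises both the added fibrils and cellular α-synuclein, so the interpretation depends on how much input remains. Spread over roughly ten million cells, 300 μg supplies about 30 pg per cell. Retention of just 1% would leave roughly ten million molecules per cell, ample for bright puncta and probably well above the low endogenous content of non-transfected SH-SY5Y cells.

A single 1:10 split does little to remove this material. Fibrils adhere to membranes and persist inside cells, so they travel with the cells that are replated. Two days allows only one or two divisions, diluting the load per cell roughly two- to fourfold. Untreated controls received no fibrils and cannot distinguish carryover from seeding.

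The report should attribute the difference most probably to retained input fibrils, either internalised or bound to the surface. Some endogenous seeding may occur, but this result demonstrates neither seeding nor lasting aggregation. Co-staining for FLAG should identify much of the input, although tag cleavage means that FLAG-negative puncta are not automatically endogenous. A seeding claim would need aggregates that persist over several passages and exceed those in identically exposed α-synuclein knockout cells. With carryover alone, the positive fraction should decline as the cells divide.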